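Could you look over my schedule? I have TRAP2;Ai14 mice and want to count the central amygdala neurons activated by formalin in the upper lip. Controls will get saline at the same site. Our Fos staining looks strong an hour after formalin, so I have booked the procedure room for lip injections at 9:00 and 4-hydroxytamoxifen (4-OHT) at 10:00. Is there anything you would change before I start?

The central amygdala responds to handling and needle puncture as well as formalin, but the formalin response lasts longer. Because CreER lingers and 4-OHT acts for hours, a 10:00 dose can permanently label cells that responded only to the procedure. Expect saline labeling to remain raised at two hours and approach baseline by five, while formalin labeling persists.

Move 4-OHT to 14:00 for both groups. Give 50 mg/kg intraperitoneally, freshly prepared at 5 mg/mL in saline with 5% DMSO and 5% Tween-80. Habituate the mice for five days, house them singly from three days before labeling until one day after, and avoid general anesthesia, which activates this region.

The timing evidence is preliminary, so first try formalin and saline at two and five hours, alongside mice given only 4-OHT. Keep the delay at which saline approaches that baseline and formalin stays high, even if another labels more cells. Late dosing favors neurons active as sensitization develops, so shorten the delay if acute pain is your real target.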